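You might read every extra fluorescent spot in a drug-treated amoeba as evidence of autophagy, the cell's recycling process, since the drug blocks the spots' breakdown. Yet long exposure changes the counts even in mutants incapable of autophagy, possibly by disturbing other processes. Pushed hard enough, an inhibitor can move a readout without the pathway that it supposedly reports on.

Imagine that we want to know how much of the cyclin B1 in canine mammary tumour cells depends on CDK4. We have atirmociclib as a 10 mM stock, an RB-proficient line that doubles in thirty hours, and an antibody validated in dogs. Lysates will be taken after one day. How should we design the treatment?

We too are assigning a whole drug effect to one target. Our version of long exposure is high concentration, and our version of the mutant is a cell lacking RB, through which CDK4 controls the cycle. The error may run the other way, however: cells stalled in G2/M carry plenty of cyclin B1, so we would underrate CDK4.

In human prostate cells, atirmociclib lowers such proteins at middle doses but lets several partly recover at a few micromolar, probably by reaching other CDKs. In dog cells that is only a suspicion, so test it. Use the full CDK profile as a rough guide, and run twofold dilutions up to 4 µM, with DNA-content analysis and an RB-deficient line alongside. Choose a dose that collects your cells in G1 and barely affects the deficient ones, even if suppression is incomplete.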